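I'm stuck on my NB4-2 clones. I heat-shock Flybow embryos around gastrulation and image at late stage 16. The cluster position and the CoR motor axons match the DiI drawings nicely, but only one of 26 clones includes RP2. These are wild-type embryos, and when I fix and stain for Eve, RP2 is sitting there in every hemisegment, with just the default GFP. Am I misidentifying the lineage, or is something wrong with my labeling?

Your identification is probably right, and the switch is just coming too late to catch RP2. It derives from GMC4-2a, the first daughter of NB4-2, born soon after the neuroblast delaminates at stage 9. Even after an early shock, Flybow recombination appears to happen only once a neuroblast has delaminated, often after its first division. The later progeny, including the CoRs, inherit the new color while RP2 keeps default GFP, just as your Eve stain shows. DiI clones include it because the precursor is labeled before delamination. Expect the same gap in other lineages, such as aCC and pCC missing from NB1-1.

Shocking earlier is therefore unlikely to recover RP2 reliably. The timing of the switch is inferred, so if you want to check, shock a 30 minute collection about 30 to 60 minutes earlier, at cellular blastoderm, alongside your usual timing. Keep the duration the same and stage a few under oil. Expect lower survival, and avoid the fragile cleavage stages. A later shock should give smaller clones still lacking RP2.

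Also look through your existing stacks for RP2 switched alone or with its small sibling, which would indicate recombination in the GMC.

I'd keep your protocol and describe these as NB4-2 clones lacking the first-born progeny, identified by position and CoR axons. Cell counts will run a little below the DiI references. Label single neuroectodermal cells with DiI if you need the complete lineage.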